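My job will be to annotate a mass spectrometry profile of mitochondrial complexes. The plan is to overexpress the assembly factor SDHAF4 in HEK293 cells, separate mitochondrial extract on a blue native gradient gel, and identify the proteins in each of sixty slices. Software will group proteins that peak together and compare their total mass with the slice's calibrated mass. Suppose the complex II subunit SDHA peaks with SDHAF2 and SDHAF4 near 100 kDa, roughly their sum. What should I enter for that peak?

The overexpressed SDHAF4 is what catches my eye. It forms a ladder on native gels when overexpressed in human hPheo1 cells. With purified human proteins on 10% native gels, one rung lies near 100 kDa, alongside SDHA–SDHAF2 and free SDHA, while SDHA complexes containing SDHAF4 run near 150 kDa. If that carries over to our cells and gradient, the software would merge unbound neighbors into one complex. Other labs place these complexes differently, so I need positions from our own gel.

First, I will ask for extra lanes holding serial dilutions of purified SDHAF4, each partner alone, and verified SDHA–SDHAF2, SDHA–SDHAF4 and three-protein complexes. We will run them cold beside the extract and blot whole lanes for each protein.

If a complex runs away from its sum, I will first try labeling slices by that standard's position, remembering that a cellular complex at the same height could include other partners.

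If SDHAF4 alone gives several bands, I will put it on a denaturing SDS gel, where one band by total-protein stain points to self-oligomers. If a rung falls in my slice, I will request SDHA knockout cells with comparable SDHAF4 levels. A surviving SDHAF4 peak probably isn't from an SDHA complex, while a vanishing one supports binding.

If there is no shift or ladder, I can keep the software's sums for these complexes, provided no free partner overlaps them.

For membrane proteins elsewhere in the profile, I will spike standards into the extract before dismissing candidates, since detergent and lipid alter their migration.

In every case I will ask for co-immunoprecipitation. For now, I will list three detected proteins, and enter a complex once binding and position agree.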